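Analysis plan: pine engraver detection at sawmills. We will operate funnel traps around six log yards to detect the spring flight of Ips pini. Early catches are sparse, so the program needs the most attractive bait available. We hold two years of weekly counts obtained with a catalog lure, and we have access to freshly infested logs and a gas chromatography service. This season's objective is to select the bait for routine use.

Candidates will be designed from local beetles' emissions, because pheromones vary geographically and ranking catalog products could merely identify the best of several mismatches. We will measure the compounds released from locally infested logs, including their enantiomer ratios, and formulate matching blends. Any standard ingredient that is scarce locally will be tested by offering the same blend with and without it. Candidates and the current lure will share randomized complete blocks, with host odors held constant. Selection will rest on catch per trap, since chemical resemblance alone does not prove attraction.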